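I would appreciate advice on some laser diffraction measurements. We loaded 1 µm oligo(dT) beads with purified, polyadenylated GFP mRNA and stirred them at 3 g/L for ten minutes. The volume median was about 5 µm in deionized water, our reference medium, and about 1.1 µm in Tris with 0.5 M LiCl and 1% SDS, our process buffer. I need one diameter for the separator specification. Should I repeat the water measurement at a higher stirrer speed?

Specify about 1.1 µm, after confirming single beads in the buffer by microscopy. Your water reading most likely represents agglomerates. Loaded beads can cluster in water within minutes despite vigorous mixing, so faster stirring is unlikely to help. Salt screening predicts the opposite order, probably because it overlooks linking by RNA and stabilization by SDS.

To check, probe-sonicate each suspension for one minute at about 50 kW/m³ in 0.4 L. Measure straight away, then at five-minute intervals with stirring. Expect growth in water and a steady size in buffer, and test the separator in buffer.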